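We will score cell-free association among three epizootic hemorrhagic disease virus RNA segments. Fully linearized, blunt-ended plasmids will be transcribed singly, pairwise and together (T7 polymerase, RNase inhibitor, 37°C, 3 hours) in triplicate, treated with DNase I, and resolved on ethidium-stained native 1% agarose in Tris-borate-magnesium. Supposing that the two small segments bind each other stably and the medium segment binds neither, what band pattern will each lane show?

If your single-segment lanes looked clean but the conclusion were wrong, I would first suspect an overlong RNA made only during co-transcription and mistaken for a complex. That would require substantial template switching or RNA extension specific to the mixture. Complete linearization prevents read-around, and blunt ends avoid the aberrant initiation associated with 3′ overhangs, so a prominent band of this kind is unlikely. A denatured aliquot would settle any doubt, because a true complex separates into its original RNAs.

The complex could also run near the medium segment, since two small segments can add up to a similar length. That could hide it in the three-way lane, but the small-plus-small lane would still reveal it.

Expect one main band in each single-segment lane, with the medium RNA running slowest. Each small-plus-medium lane should show two bands at their unshifted positions. The small-plus-small lane should show a new, slower complex band, with the free bands weakened according to binding efficiency and relative yield. The three-way lane should show that same complex, unshifted medium RNA (possibly overlapping it) and any remaining free small RNAs, with no additional ternary band.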